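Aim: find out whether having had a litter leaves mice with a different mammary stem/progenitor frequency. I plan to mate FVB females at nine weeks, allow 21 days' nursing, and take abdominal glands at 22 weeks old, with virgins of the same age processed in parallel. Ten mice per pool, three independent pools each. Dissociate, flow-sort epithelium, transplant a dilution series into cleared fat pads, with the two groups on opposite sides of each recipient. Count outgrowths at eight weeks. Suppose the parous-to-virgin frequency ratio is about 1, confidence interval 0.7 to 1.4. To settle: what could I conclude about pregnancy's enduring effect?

Let's start with what limiting-dilution transplantation was built around, which is resting adult mammary tissue, usually from virgins. It relies on the gland releasing representative live epithelium, on the sort capturing comparable populations, and on takes reflecting the number of repopulating cells injected. A gland full of milk, dying alveoli and inflammatory cells could break all three assumptions, so we should ask whether ours is still regressing.

We mate at nine weeks, get litters at about twelve and wean at about fifteen. That leaves seven weeks before harvest. Most cell death and remodelling finish within roughly two to three weeks of weaning, so even a female that conceived a fortnight late has time to spare. For regression to mask a lasting difference, it would have to run about twice its usual length in much of each pool. We can reasonably treat these as resting glands, suitable for comparison with the virgins.

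Next, could we be asking the readout to cover too much? We count cells that can rebuild a ductal tree, per sorted epithelial cell. Restricted progenitors that cannot do this go largely uncounted, and numbers per gland would also require the epithelial yields. That limits our wording, but it doesn't bias the ratio. Matching ages removes ageing as an explanation, and using opposite sides gives both groups the same host hormones.

So we can conclude that one pregnancy begun at nine weeks, with full nursing, leaves no large lasting change in mammary repopulating frequency in FVB mice, measured about seven weeks after weaning. Our interval allows a fall of 30% or a rise of 40%, but argues against a halving or a doubling. That is an informative negative result about the fully involuted gland, although pregnancy could still have changed how those cells behave.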